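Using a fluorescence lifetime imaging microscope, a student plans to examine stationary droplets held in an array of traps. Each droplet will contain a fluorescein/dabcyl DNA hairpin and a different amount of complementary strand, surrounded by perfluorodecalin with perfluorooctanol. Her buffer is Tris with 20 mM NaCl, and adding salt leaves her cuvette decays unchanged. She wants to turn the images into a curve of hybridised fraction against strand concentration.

Each droplet's decay is built from photons emitted by quenched hairpins and by longer-lived duplexes. The hybridised fraction comes from fitting a weighted sum of their reference decays, so anything else that changes the shape can bias it.

Question 1: Do her cuvette checks justify keeping the buffer?

Answer: They do not, because a cuvette lacks the oil–water interface. In this carrier, low salt can distort the hairpin decay despite having no effect in bulk. Trapped droplets have that interface just as flowing ones do.

Question 2: What should she load instead?

Answer: She should start with 150 mM NaCl, 25 mM Tris at pH 7.5 and 0.2 mM MgCl2 in every solution, including the strand dilutions. Higher salt relieves the distortion, although the reason is not settled.

Question 3: How will she know that this is enough?

Answer: The value may not transfer to every hairpin or device, so she should image hairpin-only and fully annealed droplets and compare their lifetimes and amplitudes with cuvette values in the same buffer. If they differ, she should raise the salt in both until they match. If they still differ, she should test a better-passivating surfactant in the same way.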